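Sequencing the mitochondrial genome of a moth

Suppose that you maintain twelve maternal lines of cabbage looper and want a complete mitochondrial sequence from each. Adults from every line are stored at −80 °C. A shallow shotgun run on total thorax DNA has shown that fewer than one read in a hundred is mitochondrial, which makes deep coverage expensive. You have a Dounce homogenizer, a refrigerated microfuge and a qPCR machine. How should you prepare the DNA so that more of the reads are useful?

Use three spins, with the middle one serving to remove nuclear material. The classical scheme assumes that nuclei sediment by 1,000 × g and that the next pellet is mitochondrial. In moth thorax, much nuclear DNA stays suspended after that first spin. A subsequent 6,000 × g pellet is no richer in mitochondrial DNA (mtDNA) than whole tissue, and may be poorer. The fraction worth sequencing is still in the liquid above it.

Perform each spin for 10 minutes at 4 °C.

1. Dounce three thoraces from one line in 1 mL of cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8. Reserve a little homogenate.
2. Remove cuticle and debris at 1,000 × g.
3. Spin the supernatant at 6,000 × g. **Carry the liquid forward**, saving the pellet only for checking.
4. Spin that liquid at 13,000 × g and extract library DNA from the pellet.

The middle force must be tuned for each new species or tissue. Divide some cleared homogenate among 2,000, 4,000, 6,000 and 8,000 × g, following each with 13,000 × g. Too little force leaves nuclear DNA suspended, whereas too much also removes mitochondria.

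Assay DNA from both pellets and the homogenate by qPCR for a mitochondrial gene and a single-copy nuclear gene. Calculate ΔCt = Ct(nuclear) − Ct(mitochondrial), then the enrichment E = 2^(ΔCt of fraction − ΔCt of homogenate). Adopt the force that gives the highest final E with enough DNA for a library.

If the starting mitochondrial read fraction is p, expect approximately Ep/(1 − p + Ep). Confirm this with pilot sequencing, because qPCR can overstate the gain. Even a good preparation may yield only about a quarter mitochondrial reads. Support for these forces is narrow, so let your own measurements of the two pellets decide.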